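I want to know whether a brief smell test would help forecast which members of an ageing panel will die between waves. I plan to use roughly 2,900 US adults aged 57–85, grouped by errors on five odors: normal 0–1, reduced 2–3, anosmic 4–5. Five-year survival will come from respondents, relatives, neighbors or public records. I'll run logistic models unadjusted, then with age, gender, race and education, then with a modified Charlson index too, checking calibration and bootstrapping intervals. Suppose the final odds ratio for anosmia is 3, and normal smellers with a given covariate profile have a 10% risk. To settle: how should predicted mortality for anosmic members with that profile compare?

Logistic regression adds effects on the log-odds scale, so an odds ratio multiplies the odds at a fixed covariate profile. Risk must therefore be converted to odds and back. A 10% risk gives odds of 1 to 9. Tripling gives 3 to 9, which is a probability of 3 in 12, or 25%.

The Charlson index compresses different diseases into one score, so anosmia could be carrying some of the risk from a lethal condition that the score underweights. That would matter if I were claiming that smell loss causes death. My aim is forecasting, and a smell test that picks up otherwise poorly captured illness is doing a useful job. The prediction needs no correction for this. The planned calibration check will show how well fitted risks match observed deaths, and the bootstrap will supply the interval.

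Anosmic members with this profile should have a predicted five-year mortality of 25%, against 10% for normal smellers. That is 15 percentage points higher, or 2.5 times the risk.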